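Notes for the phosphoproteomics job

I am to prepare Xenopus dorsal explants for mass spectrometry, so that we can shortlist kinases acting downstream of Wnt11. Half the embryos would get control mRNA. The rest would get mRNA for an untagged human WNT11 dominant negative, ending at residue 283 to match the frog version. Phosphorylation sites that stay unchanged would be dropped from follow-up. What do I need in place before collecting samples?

Each difference on my list will arise from how hard the injected protein blocks signaling. Human 283 does that poorly in mRNA-injected Xenopus, so I could drop real targets as unchanged. Ending it at 271 brings it roughly level with frog Wnt11b 282. I mustn't trim the frog construct too, as that costs it activity.

I'll raise intact siblings to stages 30–32, adding a full-length group, and stain for pitx2c. Inhibition mostly shows as missing expression, and excess as expression on both sides. I'll clone human 271 and submit batches whose siblings show the loss.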